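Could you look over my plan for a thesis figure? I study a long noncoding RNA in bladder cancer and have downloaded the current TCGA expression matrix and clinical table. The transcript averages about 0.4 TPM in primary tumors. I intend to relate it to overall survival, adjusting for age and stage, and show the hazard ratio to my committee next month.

At 0.4 TPM, standard quantifications of the same patients can correlate at only about 0.4 and support different survival conclusions. Download both GDC STAR and legacy RSEM values from UCSC Xena, already logged, and declare one primary before examining outcomes. Keep patients present in both. Calculate their correlations and the fraction on the same side of the median. Standardize each source as z = (x − mean)/SD, then fit identical Cox models. Show the agreement and both per-standard-deviation hazard ratios with intervals. If conclusions differ, retain your primary estimate and call it processing-sensitive.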